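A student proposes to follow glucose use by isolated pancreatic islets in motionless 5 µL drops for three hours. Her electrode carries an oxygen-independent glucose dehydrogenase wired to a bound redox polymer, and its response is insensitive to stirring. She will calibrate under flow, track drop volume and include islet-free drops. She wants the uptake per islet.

1. When does stopping flow let a sensor's own product inflate its glucose reading?

This can happen when glucose oxidase releases peroxide into a tiny drop and the electrode detects the accumulation.

2. Does that apply here?

It does not. Her dehydrogenase makes no peroxide, leaving none to model.

3. How should she calculate uptake?

She should convert current with her ordinary calibration and multiply concentration by volume at each time. She should then subtract the glucose lost in islet-free drops from that lost with islets, and divide by duration and islet count.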